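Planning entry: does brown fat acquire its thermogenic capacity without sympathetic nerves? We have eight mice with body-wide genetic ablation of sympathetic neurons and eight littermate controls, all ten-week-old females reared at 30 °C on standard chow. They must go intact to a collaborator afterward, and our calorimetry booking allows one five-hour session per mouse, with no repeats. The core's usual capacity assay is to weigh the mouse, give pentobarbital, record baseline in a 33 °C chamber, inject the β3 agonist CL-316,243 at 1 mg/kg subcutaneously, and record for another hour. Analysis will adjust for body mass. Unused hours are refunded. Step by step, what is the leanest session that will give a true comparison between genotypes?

The agonist suits these animals because it acts directly on adipocytes and needs no nerve terminals. Denervation could change receptor sensitivity, but 1 mg/kg should be near saturation. Rearing at 30 °C will make both responses modest, although it also spares me unequal cold recruitment. White fat contributes fuel and some oxygen consumption, so I am measuring whole-animal β3-responsive capacity as a proxy for brown fat.

What I am taking on trust is that pentobarbital treats both genotypes alike. It depresses the heart and lowers vascular tone, and the ablated mice have little sympathetic reflex with which to compensate. Stimulated brown fat needs a large increase in blood flow. A warm, anesthetized, hypotensive mutant could therefore show an ordinary baseline and a weak response despite perfectly competent tissue. Anesthesia blunts the controls' reflexes too, but I cannot assume that equalizes them. The artifact would look exactly like the interesting result, with no repeat to expose it, and poor recovery would jeopardize the handover.

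Can I do without anesthesia? It mainly suppresses movement and handling stress. Mice at thermoneutrality rest for much of the light phase, and two hours should provide a quiet baseline. Injection stress may differ by genotype, but it largely fades within 45 minutes while the agonist keeps acting. Reading the later plateau makes a saline period unnecessary. I would use their familiar 30 °C, since awake animals must shed the extra heat.

I will run them awake, without pentobarbital. Weigh each mouse, record two light-phase hours at 30 °C, inject CL-316,243 at 1 mg/kg subcutaneously, record two more hours, and release the fifth. Compare the rise in resting oxygen consumption, adjusted for mass, excluding the first 45 minutes after injection. Anesthetic bias is an unproven risk, but I am fairly confident this gives the fairer comparison.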